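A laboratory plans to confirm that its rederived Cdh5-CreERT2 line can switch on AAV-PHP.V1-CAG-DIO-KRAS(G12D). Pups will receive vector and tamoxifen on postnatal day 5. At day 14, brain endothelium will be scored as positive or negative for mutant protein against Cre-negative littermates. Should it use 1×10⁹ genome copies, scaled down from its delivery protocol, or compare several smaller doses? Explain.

Model answer: The dose is adapted from another application, and transferred figures can misjudge the size of an effect. In expansion microscopy, for example, a gel's swelling factor underpredicts trypanosome microtubule spacing, probably because structures swell differently.

Here, reasoning from widespread delivery overestimates what sparse brain arteriovenous malformations require, probably because rare events can start them. A dose of 1×10⁹ copies gives nearly 60 lesions and reduces survival, while about 3×10⁷ gives roughly two and permits adulthood.

Many lesions may indeed form in these pups. However, the question is only whether expression switches on, and a positive brain is positive with two lesions or sixty. Dose must follow lesion count when that count matters, and here it cannot change the verdict. Use 1×10⁹ copies, collect at day 14 and compare with the littermates, without a dose series.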